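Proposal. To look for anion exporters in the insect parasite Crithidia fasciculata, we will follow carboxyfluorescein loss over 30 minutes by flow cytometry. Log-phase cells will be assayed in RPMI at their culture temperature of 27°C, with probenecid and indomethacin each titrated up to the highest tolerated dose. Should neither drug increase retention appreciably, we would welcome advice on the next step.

Review. Underdosing would ordinarily be my first thought, but your titration already reaches the tolerated limit. What you never vary is a temperature inherited from routine culture. If a pump runs slowly there, cells with and without a working pump will look much alike at the endpoint. Your controls might simply stay bright, leading you to abandon an exporter that exists.

In the related Trypanosoma cruzi, epimastigotes grown at 27°C respond weakly to both drugs at that temperature and clearly at 37°C, probably because the controls export faster. For Crithidia this is only a suspicion, and it may tolerate heat less well.

I would next pilot 37°C alongside 27°C, allowing 30 minutes each for loading and efflux. Start near 7.5 mM probenecid and 600 µM indomethacin, if tolerated, and recheck viability for every warm treatment. Save aliquots after loading, and gate each temperature against its own control. If temperature is hiding transport, viable treated cells should separate further from their controls at 37°C than loading differences can explain.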